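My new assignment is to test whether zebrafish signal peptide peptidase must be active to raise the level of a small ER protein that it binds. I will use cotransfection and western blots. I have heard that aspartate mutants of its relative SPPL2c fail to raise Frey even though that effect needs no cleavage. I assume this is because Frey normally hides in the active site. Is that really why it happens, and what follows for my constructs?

I should separate the observation from my picture of it. Mutating either SPPL2c aspartate abolishes cleavage, weakens Frey binding and prevents the rise in overexpressed Frey. A PAL-motif mutant is also inactive, yet raises Frey. That much is solid.

Protection inside the active site is a good candidate explanation, but I was treating it as more than that. The substitutions might instead alter the fold and loosen a contact somewhere else, which would give the same blots. Nor can I take it that the fish enzyme behaves like SPPL2c. It may or may not, so I cannot count on aspartate mutants alone. Both explanations lead me to the same work.

1. I will make an aspartate mutant and a mutant of the PAL motif in transmembrane segment nine. The latter matters most, since it leaves both aspartates in place. Changing the second aspartate would just reproduce the ambiguity.

2. I will transfect the partner with empty vector, wild type or each mutant in independent replicates, adjusting DNA to obtain similar protease levels.

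3. I will blot the partner and a known substrate in every condition. If the PAL mutant still cuts, I need another inactive variant that retains the aspartates before interpreting anything.

4. If either mutant raises the partner without cutting the substrate, I will not credit proteolysis.

5. If both lose the effect, I will compare binding by co-immunoprecipitation, using an active mutant altered near an aspartate and a related ER protease as controls. I will favor proteolysis only if the inactive mutants still bind.

Should the aspartate mutant be ready first and fail to raise the partner, my progress report will say only that the residue is required. I am ordering primers for both mutants today.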